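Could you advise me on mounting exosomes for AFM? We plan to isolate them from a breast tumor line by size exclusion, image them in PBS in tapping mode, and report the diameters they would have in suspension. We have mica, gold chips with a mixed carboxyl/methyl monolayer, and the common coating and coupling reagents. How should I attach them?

You want the free size of a soft object, but must stick it down to measure it. Adhesion can reshape such objects and determine which ones remain to be counted. Calculating size from volume allows for squashing, but only in those that stay intact.

Your gold chips with EDC/NHS may look gentler than a polycation, yet they capture fewer exosomes and leave them flatter, probably through hydrophobic contact and direct amide anchoring. Expect volume-equivalent diameters about half those on poly-L-lysine/glutaraldehyde mica, possibly from rupture or selective capture. You would report your exosomes as too small, and no volume correction would rescue the figure.

Start with the coated mica. Cover a freshly cleaved sheet with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then about 15 µL of exosomes in amine-free buffer. Allow 30 minutes for each, rinsing thoroughly with PBS afterwards. Keep it under PBS and image within a day. The evidence for this choice is limited, so compare about 100 particles with electron microscopy of the same stock, looking especially for missing large ones.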